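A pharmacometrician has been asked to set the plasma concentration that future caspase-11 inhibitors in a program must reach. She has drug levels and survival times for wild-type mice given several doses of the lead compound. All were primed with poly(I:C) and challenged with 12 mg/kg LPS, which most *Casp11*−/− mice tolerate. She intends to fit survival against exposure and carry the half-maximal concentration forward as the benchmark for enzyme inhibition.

Start from what produces a death. Let C be the caspase-11 activity remaining under treatment, and T the remaining TLR4 signaling. Priming supplies caspase-11, but a moderate challenge can still need both inputs. As a sketch, write hazard = C × (a + bT) + h, where a represents killing without TLR4, b represents its added contribution, and h covers other routes.

When a is near zero, halving T has the same effect as halving C. Her fitted concentration could describe either target.

Separating them requires setting T to zero while a is substantial. She should therefore titrate LPS in PBS to the lowest dose at which primed *Tlr4*−/− mice dependably reach humane endpoints, confirming that *Casp11*−/− mice still outlast wild types. About 25 mg/kg is a tentative guide for her local pilot. Without such a dose, survival cannot supply the benchmark.

She should then refit using treated and vehicle-dosed *Tlr4*−/− mice followed beyond 48 hours. Because h is now large, maximal rescue may be only about one in four. Enzyme assays must still exclude action solely downstream.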